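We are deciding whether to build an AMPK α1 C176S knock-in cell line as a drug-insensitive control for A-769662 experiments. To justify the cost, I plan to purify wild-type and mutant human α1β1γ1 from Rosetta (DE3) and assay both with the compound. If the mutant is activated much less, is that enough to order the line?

Assaying both straight after purification is usual, but it confounds sequence with phosphorylation. Bacterial C176S lacks detectable pocket-stabilising β1-pSer108, whereas wild-type carries roughly 60%, although from separate preparations. Expect a weak response from functional enzyme: A-769662 activates it with AMP, or alone after CaMKK2 treatment. Confirm activity with that combination, then try matching both proteins with CaMKK2 and MgATP until pThr172 and pSer108 plateau. In mammalian cells, Ser108 autophosphorylation depends on pThr172, so the bacterial loss needs checking there. Don't order the line on the untreated result.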